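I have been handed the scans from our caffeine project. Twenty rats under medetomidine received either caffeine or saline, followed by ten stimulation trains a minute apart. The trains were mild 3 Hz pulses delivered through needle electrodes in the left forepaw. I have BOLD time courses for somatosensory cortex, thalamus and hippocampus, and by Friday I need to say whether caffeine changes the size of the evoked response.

Can I average each group as it stands? I would hesitate if we had driven a hippocampal pathway at high frequency. Then about half the sessions can show a lingering first hippocampal response, probably from afterdischarges, and respond differently even to late trains, so they need sorting before averaging.

But these electrodes were in the paw, and mild sensory pulses do not provoke hippocampal afterdischarges. I have nothing to sort. I will calculate percent change from each prestimulus baseline, average the trains within each rat, and compare caffeine with saline using all twenty animals.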